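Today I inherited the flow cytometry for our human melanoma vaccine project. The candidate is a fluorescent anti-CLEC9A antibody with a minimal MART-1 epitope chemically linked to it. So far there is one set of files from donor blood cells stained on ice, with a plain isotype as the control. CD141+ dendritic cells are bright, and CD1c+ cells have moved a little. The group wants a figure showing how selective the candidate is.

I am tempted to blame that small shift on Fc receptors, but a coupled minimal epitope can bind dendritic cells itself, even in the cold. A plain isotype cannot reveal this. My most important addition is therefore an isotype carrying the same peptide load, run beside the candidate and peptide-free anti-CLEC9A.

I will titrate across 0.3–120 nM and work below saturation. Fifteen minutes before staining, tubes will receive buffer, 100 µg/ml unlabelled antibody, 15 µM free unlabelled peptide, or both competitors. For each subset, I will use medians to calculate the fraction blocked: (unblocked − blocked)/(unblocked − background).

If free peptide removes most of the isotype conjugate's signal but only part of the candidate's, the epitope is contributing. I would then request a longer peptide or, better, a genetic fusion with the full antigen, and check that receptor blockade now eliminates staining.

The evidence for this behaviour comes from one epitope in mice, so ours may be innocent. Since the binding partner is unknown, I will test several donors before drawing the figure.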